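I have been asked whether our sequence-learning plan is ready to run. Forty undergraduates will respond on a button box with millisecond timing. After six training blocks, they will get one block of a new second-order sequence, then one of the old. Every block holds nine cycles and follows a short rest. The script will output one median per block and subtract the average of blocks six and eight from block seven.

Timing precision is what people usually query, and the button box takes care of that. What bothers me is reducing each block to one number when its beginning and end may differ. If only one portion responds strongly, the others water it down. I remember this from biofilm assays: dissolve all the stain in a well, and a heavy ring at the surface can conceal a real increase in the film on the bottom.

My bottom film would be the start of block seven. Gaze evidence suggests that predictions move towards a new sequence within two or three cycles, leaving most of my nine partly adapted. Block eight needs a similar settling period, which could raise my baseline. I would probably report too little disruption, although I can't say by how much.

So the task can run, but the script needs changing. I'll have it output median correct reaction time per cycle. Initial cost will use two cycles' worth of transfer trials, starting at the third trial. If the rests produce warm-up effects, I'll subtract the matching window of block six, and otherwise its final cycles. Adaptation will be early minus late transfer, corrected by the same difference in block six. Recovery gets its own score, and the whole-block cost goes alongside for comparison.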